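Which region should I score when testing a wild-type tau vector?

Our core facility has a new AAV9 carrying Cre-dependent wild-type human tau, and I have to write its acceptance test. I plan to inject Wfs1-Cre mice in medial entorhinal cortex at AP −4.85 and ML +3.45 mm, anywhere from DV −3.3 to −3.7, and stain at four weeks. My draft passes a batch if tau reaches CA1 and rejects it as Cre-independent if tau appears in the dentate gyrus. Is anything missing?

That rule could reject a good batch, because your depth range spans two outcomes. It assumes that Wfs1 neurons supply CA1 and only the separate reelin population supplies the dentate, which is a safe expectation only dorsally. At your AP and ML, DV −3.3 gives CA1-selective spread. At −3.7, tau reaches the dentate and CA1 labeling weakens, without any need for Cre specificity to fail. Ventral Wfs1 neurons may include stellate cells that join the perforant path, though this is unproven.

Those expectations are for 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml, read at four weeks. Even there, the evidence supports only a direction of change. Your serotype and cargo differ, so build the test as follows.

Start by injecting a Cre-dependent AAV9 reporter at each depth, using your intended volume and mouse age. Co-stain for Wfs1 and reelin, and find which depth labels axons in CA1 stratum lacunosum while sparing the dentate molecular layer. Write that single depth into the protocol, with −3.3 as the leading candidate.

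For every test mouse, have someone who has not seen the hippocampus map the injection's center and ventral extent. Apply your CA1 criterion only to confirmed dorsal placements, and report ventral ones separately.

Next, take serial sagittal sections from roughly 0.9 to 3.2 mm lateral. In each subfield, count somata with at least double the human tau signal of negative neurons in that image, and divide by subfield area. CA1 density minus dentate density should be positive for dorsal placements and may be negative for ventral ones.

Finally, confirm that tau is mostly restricted to entorhinal neurons at one week, and use in situ hybridization to find direct expression in CA1, which also expresses Wfs1. To test Cre dependence itself, inject Cre-negative littermates.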